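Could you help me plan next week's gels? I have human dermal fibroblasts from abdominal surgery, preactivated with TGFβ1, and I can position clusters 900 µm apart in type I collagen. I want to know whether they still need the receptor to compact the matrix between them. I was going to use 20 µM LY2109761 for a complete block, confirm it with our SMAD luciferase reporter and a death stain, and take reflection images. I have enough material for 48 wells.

Remodeling does not always keep falling as the inhibitor concentration rises. LY2109761 can reduce it at about 2 µM and drive it through MEK–ERK at 20 µM, even with no TGFβ added. Your reporter would be silent and your cells alive at either dose, so you could lose all inhibition and wrongly dismiss the receptor.

Use your 48 wells for six concentrations, with and without TGFβ, in quadruplicate.

1. Let the wells without drug define your assay window. At 72 hours, average reflection through the stack in a fixed, cell-free box between clusters. TGFβ should clearly exceed vehicle, since even preactivated cells can need continued stimulation.

2. Make the other five concentrations 0.25, 0.74, 2.2, 6.7 and 20 µM. Pretreat for 90 minutes before TGFβ, and give all wells the same DMSO, 0.2% at most. Should material run short, prioritize roughly 2 and 5 µM. Do not simply settle for 10 µM, as the reversal point is uncertain.

3. Protect the inhibitor-only wells from any cuts, especially those at your highest dose. A signal above vehicle there is your most direct evidence that the compound stimulates compaction.

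4. Work out (T − D)/(T − C) for each dose, using T for TGFβ, D for TGFβ with inhibitor and C for vehicle. Plot the points first, because a monotonic fit would smooth away a reversal.

5. Add phospho-ERK and total ERK measurements in parallel cultures to your two planned checks. Carry forward the lowest dose that turns off SMAD and reduces compaction with no increase in ERK activity or death.

6. If compaction survives a high dose, go lower first. Afterward, test whether nontoxic PD0325901, a MEK inhibitor, abolishes it. Blocking MEK or ROCK also stops TGFβ-driven remodeling, so only your titration and inhibitor-only wells identify the cause.

Trust your own curve over my numbers, which have a narrow evidence base. The ERK evidence comes from 2D cultures, and MEK appears necessary but may not be sufficient.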